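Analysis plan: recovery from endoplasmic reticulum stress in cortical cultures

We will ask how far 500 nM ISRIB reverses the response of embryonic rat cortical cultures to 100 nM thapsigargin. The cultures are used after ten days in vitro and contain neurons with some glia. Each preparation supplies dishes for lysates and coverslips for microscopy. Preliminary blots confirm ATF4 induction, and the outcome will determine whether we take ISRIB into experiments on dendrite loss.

These signals arise when thapsigargin activates PERK, which phosphorylates eIF2α, slowing general translation and inducing ATF4. ISRIB opposes both effects in HEK293 cells. In cortical neurons, however, it can partly restore synthesis while leaving ATF4 nearly intact, so a blot alone could wrongly classify it as inactive. Because the evidence is narrow and reports conflict, we will test for this pattern in our preparations.

1. Each preparation will receive vehicle, thapsigargin, thapsigargin plus ISRIB, and thapsigargin plus 2 µM GSK2606414. The PERK inhibitor should strongly reduce ATF4, establishing that suppression is detectable.
2. Neuronal translation will be the primary outcome. After five hours of treatment, we will label for 30 minutes with 50 µM homopropargylglycine in methionine-free medium, perform click detection, and measure individual neurons. A cycloheximide condition will define the signal without synthesis.
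3. HEK293 cells will be treated alongside, using the same ISRIB stock. Loss of their ATF4 induction will verify the drug.
4. Coverslips fixed at 6 and 24 hours will be co-stained for ATF4 and MAP2. We will report background-subtracted nuclear ATF4 separately for MAP2-positive and MAP2-negative cells, since suppression in glia could weaken a lysate band with little change in neurons.
5. Lysates will be probed for ATF4, CHOP, and heme oxygenase 1 to establish whether the downstream response also persists.
6. For every readout and preparation, we will calculate fraction reversed = (thapsigargin − thapsigargin with drug)/(thapsigargin − vehicle). Zero denotes no reversal, and one denotes a return to baseline.

We will call ISRIB active but selective if translation partly recovers while neuronal ATF4 reversal stays near zero. If both reverse, we will report that the outputs did not separate. If neither does, we will examine the controls before concluding anything. The two drugs will be analyzed as distinct interventions. Conclusions will apply only to this stressor dose and cell type, and any later protection of dendrites will not be attributed to retained ATF4 without a direct test.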